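Dear colleague,

Scanning dye in fine tubing is meant to test a photoacoustic instrument against a known spectrum. But indocyanine green in PTFE tubes can shift to longer wavelengths, probably by collecting on the plastic, so a sound scanner looks faulty.

Chromatographic standards can mislead too. An acidic peptide injected alone may be partly held back in the system, while protamine in the real samples lessens the loss, possibly by ion pairing. Both references are trusted to ignore their surroundings, and apparently neither does.

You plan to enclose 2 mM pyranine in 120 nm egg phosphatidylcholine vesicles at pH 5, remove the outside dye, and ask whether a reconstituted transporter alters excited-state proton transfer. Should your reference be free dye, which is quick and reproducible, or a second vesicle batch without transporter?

Your reporter will likewise live in a vessel with enormous wall area for its volume, where slight affinities accumulate. The bilayer is your tubing, and free dye never encounters it. Anything it does would be charged to the transporter.

In POPC vesicles, pyranine slows from about 9 to 5 ns⁻¹, probably through membrane contact. I suspect your lipid will do likewise, so make the second batch. Filter both just before measuring, since escaped dye disguises the slowing, and let the fits float from 5 ns⁻¹. Test my suspicion against free dye and unfiltered vesicles in matching buffer, which should both be faster. Even if they are, don't treat trapped dye as a surface reporter. For that question, use a lipid-tethered version.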